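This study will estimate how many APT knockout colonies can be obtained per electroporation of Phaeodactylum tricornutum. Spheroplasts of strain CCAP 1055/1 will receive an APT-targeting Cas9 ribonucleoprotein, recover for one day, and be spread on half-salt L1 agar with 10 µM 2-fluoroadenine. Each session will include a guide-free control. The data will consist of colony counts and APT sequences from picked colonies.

**Conditions for a valid count.** All selection plates, including those for controls, will also contain 5 µg/ml adenine. On the drug alone, nearly all recoverable colonies would be lost, and the estimate would make successful editing look like poor delivery. Adenine at this dose inhibits wild-type cells, and knockouts lack the enzyme that salvages it, but neither fact predicts how newly edited cells fare under selection.

**Primary outcome.** Colonies will be counted after about two weeks at 18 °C with 16 hours of light daily. Resistant yield per electroporation will be the count divided by the fraction of the recovery culture plated.

**Confirmation.** Both APT alleles of randomly picked colonies will be examined by allele-specific PCR and sequencing. A colony with an unreadable allele will be classed as unconfirmed. Confirmed knockout yield will be resistant yield multiplied by the fraction of picked colonies with both alleles disrupted.

**Decision rules.** Growth on control plates will prompt a review of the drug batch and plating density. Otherwise, both yields will be reported for each session, with the full plate composition.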